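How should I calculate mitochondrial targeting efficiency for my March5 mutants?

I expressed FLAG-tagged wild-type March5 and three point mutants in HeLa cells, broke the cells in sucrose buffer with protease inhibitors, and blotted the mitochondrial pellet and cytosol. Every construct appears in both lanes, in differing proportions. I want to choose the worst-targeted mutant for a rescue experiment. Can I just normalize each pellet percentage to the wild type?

Best answer: Your bands reflect where March5 was in the cell plus whatever moved after lysis. Despite its four transmembrane segments, a substantial share of overexpressed, tagged March5 can leave mitochondria during preparation. The loss has no known fixed ratio, so normalizing may simply select the mutant that detaches most easily.

One suspected cause is continued extraction by the ATPase p97/VCP, which protease inhibitors do not stop. Repeat the preparation quickly on ice with the p97 inhibitor NMS-873 in the lysis buffer, starting at 10 µM. Leave the cultures untreated, and include a vehicle-only lysate for each construct.

Clear the nuclei, pellet at 3,000 × g, and spin the supernatant at 100,000 × g. Blot equal cell equivalents alongside TOM20, PMP70 and LDH to track mitochondria, peroxisomes and cytosol. Divide the final supernatant's March5 by the total in all three fractions, which should match the input. A lower value with inhibitor suggests release after lysis.

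The inhibitor's benefit apart from the stepwise spins is unproven, so image intact cells before calling any mutant mistargeted.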